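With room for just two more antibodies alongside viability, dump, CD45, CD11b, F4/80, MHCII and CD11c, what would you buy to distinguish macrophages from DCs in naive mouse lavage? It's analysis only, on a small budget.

I'd buy CD115 and RELMα. Your panel already identifies large peritoneal macrophages as F4/80-high CD11b-high. The hard part is separating small macrophages from cDC2s, since both are F4/80-low, MHCII+ and CD11b+, and CD11c overlaps between them.

1. CD115 (clone AFS98) is the most useful addition, because it marks both macrophage populations. Put it on a bright dye such as PE or APC. It is lost from the surface with warming, so keep the lavage on ice and stain promptly, before any fixation.
2. RELMα splits the CD115+ CD11c+ cells, a mixture of macrophages and probable DCs, by marking the macrophages. It is intracellular, so use a fixable viability dye, then fix and permeabilise after surface staining. Give it your other bright channel, and avoid FITC, where macrophage autofluorescence is strong.

Gate live CD45+ dump-negative singlets, making sure the dump includes CD19, because peritoneal B1 cells are abundant and express both MHCII and CD11b. Take out the F4/80-high cells, then plot CD115 against CD11c on the remaining MHCII+ cells. Call CD115+ CD11c-negative cells small macrophages, and CD115-negative CD11c+ cells DCs. In each mouse, count RELMα+ double positives as macrophages and the rest as DCs. CD11b then splits the DCs roughly into cDC2s and cDC1s.

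The RELMα-negative fraction may include some maturing monocytes, so report its size too. Recheck the split if you move beyond naive mice, since type 2 cytokines induce RELMα and inflammation recruits monocytes lacking it.

If you can't permeabilise, swap RELMα for the DC marker CD26 (H194-112) and report CD115+ CD11c+ cells separately. CD226 is another option if mature small macrophages are your main interest. I'd skip CD64 and CD206, which don't resolve the mixed subset, MerTK and Tim4, which mainly mark the large macrophages you can already see, and XCR1 unless you specifically need cDC1s.

Buy the smallest vials and titrate from about 1:100 to 1:800, as you will often need less than the suggested amount. Block with anti-CD16/32, run identically processed FMOs for both new markers, and collect around 300,000 events. Your CD115+ CD11c-negative cells serve as a RELMα positive control. If the money only stretches to one antibody, get CD115 and leave the double positives unassigned.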